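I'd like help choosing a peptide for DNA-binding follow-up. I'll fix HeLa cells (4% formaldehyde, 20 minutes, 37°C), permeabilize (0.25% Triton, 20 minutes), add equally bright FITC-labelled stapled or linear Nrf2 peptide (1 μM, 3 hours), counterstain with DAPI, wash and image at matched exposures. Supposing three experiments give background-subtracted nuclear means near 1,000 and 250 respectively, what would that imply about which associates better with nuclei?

Because you fix and permeabilize before adding peptide, any advantage the staple gives in crossing membranes is largely removed. Three hours is ample for either small peptide to reach the nuclei. Faster degradation of the linear peptide could lower its signal, but it would take loss of roughly three quarters or more of the material to explain the gap, which is unlikely in formaldehyde-fixed, detergent-extracted cells. With equal brightness and matched exposures, the intensities should reflect how much peptide remains after washing.

The staple also adds hydrophobicity, so some retention could come from binding to fixed proteins rather than DNA. That contribution could be appreciable, but it affects the explanation for nuclear association without changing which peptide is retained more. Comparing nuclear with cytoplasmic signal in the same images will show how selective it is.

Your result would imply that the stapled peptide associates better with fixed, permeabilized nuclei, giving about four times the retained signal, and it is the one to take forward. The ratio is not an affinity measurement or evidence of delivery in live cells. A gel shift or fluorescence polarization assay with antioxidant response element and scrambled DNA is the natural follow-up, keeping the linear peptide as comparator.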